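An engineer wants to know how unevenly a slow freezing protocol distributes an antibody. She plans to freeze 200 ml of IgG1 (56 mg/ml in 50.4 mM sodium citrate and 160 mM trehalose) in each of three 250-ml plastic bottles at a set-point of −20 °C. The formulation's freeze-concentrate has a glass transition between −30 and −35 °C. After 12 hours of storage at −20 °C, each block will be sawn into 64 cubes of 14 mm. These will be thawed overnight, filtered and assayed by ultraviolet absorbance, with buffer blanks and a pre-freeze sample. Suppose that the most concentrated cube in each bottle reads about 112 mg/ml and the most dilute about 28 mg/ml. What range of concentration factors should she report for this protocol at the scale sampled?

I'll start with what the absorbance actually sees. At 280 nm it responds to the antibody's aromatic residues, while citrate and trehalose contribute almost nothing, so their own redistribution cannot imitate a protein gradient. Aggregates could scatter light or be lost on the filter, but to explain these readings they would have to double the signal or remove half the protein. That is implausible for a filtered, trehalose-protected IgG after one freeze and thaw. With uniform protein, I would expect every properly mixed and diluted cube to read near 56 mg/ml.

My more serious question is whether the pattern arose during freezing or afterwards. At −20 °C the block is 10–15 degrees above its glass transition, so the concentrate between the ice crystals can still move. To alter a cube's average, though, a good deal of protein must travel several millimetres. That liquid is a cold, crowded syrup, which I would roughly put at a thousand or more times the viscosity of water. An antibody diffusing at about 4 × 10⁻¹¹ m²/s in water would then cover less than a tenth of a millimetre in 12 hours. The dense concentrate could also drain under gravity, but through fine channels at that viscosity I estimate around a millimetre or less. This could matter over weeks or months, but it is small against a 14 mm cube overnight.

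By contrast, during slow freezing the advancing ice rejects solute into liquid that still flows and convects freely, which readily produces differences of this size. Thawing each cube separately preserves its protein content.

I would report concentration factors of about 0.5 to 2.0 relative to the pre-freeze sample, from 28/56 and 112/56, a fourfold spread attributable to the freezing protocol. These are averages over cubes of about 2.7 ml, and the microscopic concentrate between crystals will be considerably richer.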